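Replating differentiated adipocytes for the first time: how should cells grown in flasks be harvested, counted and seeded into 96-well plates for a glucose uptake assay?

Replate early if you can (around days 5 to 7 for 3T3-L1), because fatter cells burst easily and may float.

1. Rinse with PBS and detach with trypsin for 5 to 10 minutes at 37°C, adding 0.5 mg/mL collagenase for stubborn sheets.
2. Quench with serum-containing medium and disperse with wide-bore tips.
3. Spin at 150 × g for 5 minutes. Cultured adipocytes may pellet or float, so check both pellet and surface for lipid-filled cells before aspirating, and pool any floaters with the pellet. If many float, replate earlier next time, since they reattach poorly.
4. Count with acridine orange and propidium iodide, as droplets mimic cells.
5. Seed 30,000 to 50,000 cells in 100 µL per collagen-coated well, remixing often and skipping edge wells.
6. Allow at least 48 to 72 hours, until mature, before serum starvation. Include basal, 100 nM insulin and cytochalasin B background wells.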